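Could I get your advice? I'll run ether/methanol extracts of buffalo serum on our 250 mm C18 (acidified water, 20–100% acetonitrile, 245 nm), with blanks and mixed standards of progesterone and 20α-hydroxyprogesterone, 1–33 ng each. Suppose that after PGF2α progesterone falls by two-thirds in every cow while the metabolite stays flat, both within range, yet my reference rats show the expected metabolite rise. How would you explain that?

The obvious reading is a species difference. In rats, PGF2α induces luteal 20α-hydroxysteroid dehydrogenase, which converts progesterone to its much less active metabolite. Your buffalo would be losing progesterone without turning up that route.

Could the two steroids be interfering with each other on the column, so that the mixed standards mislead you? They would have to overlap substantially, or be loaded heavily enough to displace each other. But reducing the C20 ketone to an alcohol changes retention enough that a 250 mm C18 with an acetonitrile gradient should separate them, and you would see a merged peak in the standards if it didn't. Tens of nanograms are also far below the microgram loads at which an analytical column begins to overload, so each steroid should travel as it would alone. Besides, if progesterone were spilling into the metabolite peak, a two-thirds fall would tend to drag that peak down with it. And the rats show that the same method can detect a metabolite rise when there is one.

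So the species explanation holds. Increased conversion to circulating 20α-hydroxyprogesterone does not appear to account for the fall in buffalo over the period sampled. Most likely the regressing corpus luteum simply makes less progesterone, as cholesterol delivery and luteal blood flow decline, while the liver continues to clear it.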